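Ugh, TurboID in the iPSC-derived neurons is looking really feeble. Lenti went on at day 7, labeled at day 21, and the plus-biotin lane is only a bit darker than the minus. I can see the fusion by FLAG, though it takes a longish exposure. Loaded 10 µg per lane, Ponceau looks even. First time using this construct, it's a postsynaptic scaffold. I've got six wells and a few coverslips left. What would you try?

I'd label for longer first, since faint FLAG suggests there is little enzyme. Also, B-27 contains biotin, so your minus lane may already be labeled.

- Stain coverslips for FLAG, streptavidin and a synaptic marker. Matching puncta mean it works, and local labeling can look modest in whole lysate.
- Use three wells for no added biotin and 50 µM for one and four hours. Load 20 to 30 µg, alongside untransduced neurons if available.
- If the minus lane has a smear beyond the carboxylase bands, give two wells biotin-free medium for 48 hours, then pulse one. Otherwise, pool the remaining three for a labeled pulldown and blot for a known partner.

Next round, if few neurons express, raise the virus dose or use a synapsin promoter. If FLAG stays in the soma, move the tag.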